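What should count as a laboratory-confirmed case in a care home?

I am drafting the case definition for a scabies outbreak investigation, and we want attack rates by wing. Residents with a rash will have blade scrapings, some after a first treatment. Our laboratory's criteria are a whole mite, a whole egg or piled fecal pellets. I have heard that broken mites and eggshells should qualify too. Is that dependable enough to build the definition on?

It is a usable rule, though it may or may not confirm more real cases than your laboratory does now. Staff could be counting obvious pieces already.

Applied literally, your criteria reject every slide that holds only fragments. Expect something like a third of slides with scabies material to have pieces and no whole mite or egg, although the proportion in your residents is uncertain. Those with pellets still qualify, and the rest drop out of your attack rates.

Define the pieces beforehand: mouthparts, legs, body pieces, bristles or spines for mites, and halves, slivers or scraps for shells. Have doubtful slivers and scraps read twice. Ask the laboratory for a blind rereading of consecutive slides, negatives included, covering about 30 to 50 routine positives and using its other scabies work if necessary.

If two readers agree on fragments in routine negatives, accept fragments as confirmation and give each wing's attack rate both ways. If not, retain the present reading. In either case, list treated residents separately, since pieces alone do not demonstrate living mites.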